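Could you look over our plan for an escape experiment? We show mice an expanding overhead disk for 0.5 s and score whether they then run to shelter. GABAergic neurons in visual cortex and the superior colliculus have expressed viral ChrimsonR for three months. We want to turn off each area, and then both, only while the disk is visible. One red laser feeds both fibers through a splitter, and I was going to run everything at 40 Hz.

Give each area its own rate first. Fast trains can hold cortex down well after the last pulse, despite fast opsin and receptor kinetics. You could then mistake an effect on launching the run for an effect on seeing the disk.

Start cortex at 10 Hz and the colliculus at 20 Hz, since slower trains may silence the latter only partly. Use 2 ms pulses of 635 nm light, with 2 mW at each cable tip. These values are provisional, and the cortical one is borrowed from motor cortex.

Check 5, 10, 20 and 40 Hz with an optrode in awake mice at the same expression time. Compare firing during each 0.5 s train with baseline, and follow it for several seconds afterward. In each area, take the lowest rate that gives near silence and prompt recovery.

For joint illumination, use the lower of the two rates and describe the other area as partly silenced. Compare that condition only with single-area trials at identical settings. Also bear in mind that collicular GABAergic projection neurons may inhibit distant targets.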